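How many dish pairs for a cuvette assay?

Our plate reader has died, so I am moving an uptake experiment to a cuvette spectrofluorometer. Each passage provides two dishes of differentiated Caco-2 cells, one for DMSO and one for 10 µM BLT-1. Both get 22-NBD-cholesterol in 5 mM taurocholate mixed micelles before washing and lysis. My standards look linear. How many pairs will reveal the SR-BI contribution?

Best answer: Probably no number of pairs will, because your probe can conceal this receptor. Whichever instrument reads the lysate, expect a treated-to-vehicle ratio near 1 with NBD. With 21-methylpyrenyl-cholesterol, expect it to be below 0.4. Pairing reduces noise, but changing the tracer gives you a difference to measure.

Run a few pairs with each probe at 5 µM for three hours. Rinse with buffer containing 2 mM taurocholate and dissolve the cells in 0.5% SDS. Set excitation/emission to 330/400 nm for pyrene or 470/530 nm for NBD, and prepare standards in lysate. Calculate the number of pairs from the mean and standard deviation of the pyrene differences.

A pyrene decrease beside steady NBD supports specific inhibition. Before calling NBD a passive control, though, test it against carriers, ezetimibe and knockdown of SR-BI or NPC1L1. High-dose ezetimibe can reduce its uptake in Caco-2, as can SR-BI deletion in mouse macrophages. The evidence is limited and labs disagree, so confirm those ratios in your own dishes.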